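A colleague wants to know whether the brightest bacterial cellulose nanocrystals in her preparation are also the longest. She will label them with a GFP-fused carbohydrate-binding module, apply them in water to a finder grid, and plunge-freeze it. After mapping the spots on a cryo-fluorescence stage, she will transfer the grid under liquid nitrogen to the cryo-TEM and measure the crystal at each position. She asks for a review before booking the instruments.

A hasty review would send this plan back for an anchoring step that it does not need. The sample invites that mistake. When GFP-labeled bacterial cellulose nanocrystals are deposited from water, mapped wet and then dried for TEM, they move and tend to clump, so a spot can no longer be assigned to its crystal. Drying them before mapping sharply reduces their fluorescence. For that workflow, depositing them in 1% gelatin reduces clumping and lets the same crystals be found in both instruments.

Her grid, however, is frozen before the first image and stays frozen through the second. The crystals are held in ice, and nothing dries between recording a crystal's brightness and measuring its length.

The ordinary precautions of cryogenic work are enough. She should keep the grid cold enough to remain vitreous, protect it from frost, align the images on the finder marks, and exclude spots that contain several crystals. She can book both instruments and correlate the images directly, with no gelatin in the sample.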